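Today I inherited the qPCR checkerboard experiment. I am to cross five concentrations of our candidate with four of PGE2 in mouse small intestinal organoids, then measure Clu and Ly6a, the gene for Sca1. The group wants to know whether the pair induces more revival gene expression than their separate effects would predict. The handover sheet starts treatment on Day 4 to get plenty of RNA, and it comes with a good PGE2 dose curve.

Day 4 worries me. Spontaneous YAP activity lasts roughly three days, and if our candidate only keeps it going, the whole grid could miss it. That good curve is no reassurance, since PGE2 also works late.

I'll pool wells for RNA, start the candidate on Day 1, add PGE2 on Day 2 and lyse everything on Day 3, including a melatonin reference. On linear expression values, I'll calculate (both − PGE2) − (candidate − vehicle). The precedent is just one compound, so I'll check nuclear YAP daily and include a late arm of equal length.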